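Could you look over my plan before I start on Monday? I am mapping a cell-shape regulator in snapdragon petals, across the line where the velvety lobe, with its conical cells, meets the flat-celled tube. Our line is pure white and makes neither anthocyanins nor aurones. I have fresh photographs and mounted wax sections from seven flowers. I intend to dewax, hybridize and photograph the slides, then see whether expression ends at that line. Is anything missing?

Dewaxing straight away is the routine approach, and its weakness is that it can erase a colour boundary that survived embedding. With patterned snapdragons, I would photograph the sections in wax to avoid relying on pictures of curved petals. Your line has no such pigment to lose, however. Your boundary is defined by cell shape, which remains visible alongside the signal, so go ahead as planned.

1. Choose sections running from lobe to tube, cut perpendicular to the surface so that the cones are recognizable.
2. Dewax and hybridize normally, putting the sense probe on neighbouring sections to assess background.
3. Photograph the developed slides so that both cell outlines and staining are clear.
4. Mark the change in shape and the end of expression separately. If the cones flatten gradually, record a transition zone.
5. Count the cells between those marks in each of your seven flowers, using the fresh photographs for general orientation.

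If the edges differ, try earlier stages, because cells keep their shape after the transcripts responsible have gone.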